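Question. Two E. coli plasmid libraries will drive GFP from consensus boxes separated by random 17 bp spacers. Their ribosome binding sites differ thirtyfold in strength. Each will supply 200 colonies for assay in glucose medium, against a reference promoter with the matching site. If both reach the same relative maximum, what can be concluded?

Model answer. Both samples pass through the same filter before measurement. A filter that discriminates among sequences removes the same ones each time, so agreement doesn't prove completeness. Selecting RNA switches on a tether, for instance, can miss the best regulator in every round because its fold hides the attachment site. Here the filter is colony growth, and both libraries may lack their strongest promoters.

The result argues against protein burden setting the limit, but establishes only a lower bound on the true maximum. Most near-optimal variants can be lost despite weak translation, probably through transcription or the transcript, and survivors favour motifs that lower output. To detect this, assemble promoterless and low-activity (15 bp spacer) controls in replicate, with equal DNA and the same competent cells. Look for a colony deficit, and for motif enrichment among several dozen sequences per library.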